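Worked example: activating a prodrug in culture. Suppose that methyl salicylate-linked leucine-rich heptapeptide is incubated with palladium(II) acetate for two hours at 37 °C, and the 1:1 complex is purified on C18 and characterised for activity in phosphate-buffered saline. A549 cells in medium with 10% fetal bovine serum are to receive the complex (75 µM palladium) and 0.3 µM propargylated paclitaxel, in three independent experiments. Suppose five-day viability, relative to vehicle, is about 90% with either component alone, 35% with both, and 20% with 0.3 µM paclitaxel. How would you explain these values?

The complex was characterised in phosphate-buffered saline, but it has to work in medium containing serum. Albumin, thiols and other sulfur-containing compounds bind palladium and can slow its reactions considerably, so rates measured in buffer should not be assumed to hold in culture.

For this to change the interpretation, the medium would have to suppress activity so thoroughly that almost no drug was released. The quantities make that a demanding condition. Palladium at 75 µM is in 250-fold excess over the 0.3 µM prodrug, and it has five days to act. Paclitaxel typically inhibits A549 growth at roughly a few to tens of nanomolar, so even partial conversion by a small active fraction of the metal would suffice. Moreover, the viability experiment was itself performed in serum, and the combination worked. Any inhibition by the medium was not enough to prevent the effect.

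The individual values then follow readily. The 90% viability with complex alone shows that this dose is well tolerated. The 90% with prodrug alone shows that the propargyl group masks most of the drug's activity and that the cells do little to remove it. If these two small effects combined independently, viability would be about 0.9 × 0.9, or 81%. The observed 35% is far lower and approaches the 20% produced by paclitaxel itself.

The remaining gap is consistent with gradual or incomplete release, since cells can keep dividing while the drug accumulates, whereas authentic paclitaxel is present at full strength immediately. It does not give a percentage conversion, because viability is not proportional to drug concentration.

These values are best explained by palladium-mediated depropargylation in the culture, which turns two largely harmless components into enough paclitaxel to reproduce most of the parent drug's effect.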